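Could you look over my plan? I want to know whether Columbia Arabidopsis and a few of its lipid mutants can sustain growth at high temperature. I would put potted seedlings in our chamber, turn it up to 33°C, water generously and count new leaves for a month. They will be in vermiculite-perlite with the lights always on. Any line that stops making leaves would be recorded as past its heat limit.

Add one setting: at least 80% relative humidity. The evidence is only anecdotal, but potted Columbia needs about that much to grow for weeks above roughly 32°C, so stalling in ordinary air wouldn't establish a heat limit.

If humidifying is expensive, first give a few seedlings of each line the full month at 33°C in ordinary air, ordinary air with sub-irrigation, or humid air. Equal growth means you can skip humidifying, rescue by sub-irrigation means you should water better, and no growth anywhere means you should lower the temperature. If only the humid plants grow, or humidity comes cheaply, use 80% or higher.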